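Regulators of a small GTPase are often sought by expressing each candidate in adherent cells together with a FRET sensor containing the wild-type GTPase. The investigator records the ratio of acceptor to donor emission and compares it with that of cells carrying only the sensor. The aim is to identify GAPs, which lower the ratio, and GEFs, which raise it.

These ratios often come from cells trypsinized into suspension. Yet trypsinization alone can switch a sensor from nearly fully active to baseline, leaving GAPs nothing to reduce. Measure GAPs in cells that remain attached, and use the low baseline of detached cells to reveal GEFs. The effect is known for overexpressed TC10 sensor in HEK293T cells, so check other systems in both preparations. From the sensor-only ratio R and identically handled mutant sensors, calculate (R − R_inactive)/(R_active − R_inactive). Values near one suit GAP screens, and values near zero suit GEF screens.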